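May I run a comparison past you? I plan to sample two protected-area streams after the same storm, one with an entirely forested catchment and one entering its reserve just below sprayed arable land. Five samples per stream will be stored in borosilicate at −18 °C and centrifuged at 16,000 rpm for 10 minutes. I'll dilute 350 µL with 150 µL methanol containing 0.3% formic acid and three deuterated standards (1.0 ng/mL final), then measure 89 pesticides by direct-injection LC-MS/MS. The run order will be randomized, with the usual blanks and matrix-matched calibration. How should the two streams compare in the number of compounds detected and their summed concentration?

I'd expect the stream below the arable land to be higher on both counts, since storms flush pesticides off fields and a reserve boundary doesn't remove them. Could contamination from solvents, standards or vials mislead you at these trace levels? It would have to rival the runoff signal or favor one stream. Both sets share the same reagents and handling, direct injection involves few steps, randomization spreads any carryover, and your blanks would expose the background. So the expectation holds. The farmland stream should show more compounds and a clearly higher summed concentration, plausibly by tenfold or more, while the forested one shows few or none, perhaps traces from atmospheric deposition.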